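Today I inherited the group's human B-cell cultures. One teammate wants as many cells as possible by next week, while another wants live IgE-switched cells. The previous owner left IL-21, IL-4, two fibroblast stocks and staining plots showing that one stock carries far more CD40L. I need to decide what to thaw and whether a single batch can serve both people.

I will need two batches. My instinct was to give everything maximal stimulation, but with IL-21 present, a mere 1 ng/mL of IL-4 can leave fewer cells alive, and high CD40L compounds that.

The bulk batch therefore gets just IL-21, at 10 ng/mL. The IgE batch also gets one starting dose of IL-4, titrated from 0.1 ng/mL, on lots of low-CD40L fibroblasts to protect early survival and expansion. This may not hold for every feeder stock, so I will count live cells on both of ours, with and without IL-4.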